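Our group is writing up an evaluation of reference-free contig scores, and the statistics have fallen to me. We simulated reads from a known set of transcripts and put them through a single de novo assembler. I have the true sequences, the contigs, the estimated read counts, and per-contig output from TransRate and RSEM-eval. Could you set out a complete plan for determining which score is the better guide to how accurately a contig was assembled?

The decision most likely to affect your answer is whether bottom-scored contigs are included, so run the comparison both ways. These tools allocate multimapping reads probabilistically, and a correct contig nested in a longer one may end up with none. Penalising that redundancy is reasonable, but alignment accuracy cannot see it. A single correlation per tool can thus show a large lead that vanishes or reverses among the other contigs.

1. Pair contigs with true transcripts by reciprocal best alignment. Tally unpaired contigs separately, as they are not necessarily wrong.
2. For each pair, calculate P = correct bases/contig length, R = correct bases/transcript length, and F = 2PR/(P + R).
3. Graph each score against F and look for a strip of lowest scores extending into high accuracy. Clamp values for display only.
4. Flag contigs at TransRate's minimum. For RSEM-eval, begin with impact scores of zero or less and check that boundary against your read counts.
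5. Verify that accurate flagged contigs are nearly readless and contained in other contigs. Some other flags may be true misassemblies.
6. Obtain both Spearman correlations over every paired contig, giving ties their average rank.
7. Exclude contigs flagged by either tool, so the tools face identical rows, and obtain both again.
8. Within each set, repeatedly resample contigs with replacement, recomputing both correlations on the same draw. The middle 95% of the differences gives your interval.
9. Tabulate the analyses side by side with their sizes, correlations, differences and intervals. State each tool's flagging rule and total.

The complete set describes the scores as users receive them. The reduced set describes grading among read-supported contigs, and must not appear alone because the scores selected it. Declare an overall winner only when both agree, and otherwise write that the ranking depends on bottom-scored contigs. With few flags, expect little change. One assembler is thin evidence for general superiority, so repeat with others before making a broader claim.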